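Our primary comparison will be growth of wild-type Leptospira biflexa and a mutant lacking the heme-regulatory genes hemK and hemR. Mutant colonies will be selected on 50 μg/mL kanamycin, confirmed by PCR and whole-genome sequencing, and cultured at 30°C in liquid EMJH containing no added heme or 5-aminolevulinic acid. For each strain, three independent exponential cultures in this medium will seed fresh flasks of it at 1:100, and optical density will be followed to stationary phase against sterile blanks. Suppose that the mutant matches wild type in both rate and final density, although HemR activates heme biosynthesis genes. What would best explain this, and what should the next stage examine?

Losing an activator need not silence its targets. L. biflexa has its own heme biosynthesis pathway, and your deletion leaves those enzymes intact. With doubling times of several hours, basal transcription could supply enough heme even if transcript levels fall appreciably.

I would consider whether the medium is rescuing the mutant, since the albumin in EMJH can carry traces of heme. To explain your result, those traces would have to support both a normal rate and a full yield. That is unlikely, given that leptospires blocked in heme synthesis need supplementation in ordinary EMJH. Stored heme is a weaker explanation still: the inocula are already growing in this medium, and the 1:100 transfer dilutes any reserve over about seven further doublings.

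A suppressor could also restore growth, but your sequencing should reveal one present in the original isolate. One arising later would have to take over all three cultures without an evident lag, which is much less plausible than the system simply being dispensable here.

The best explanation is that HemKR-independent expression provides enough heme for growth in iron-replete EMJH, with HemKR adjusting supply and turnover as conditions change. Next, compare biosynthetic transcripts such as hemA, along with heme oxygenase and uptake transcripts, and measure cellular heme and porphyrins. Do this at baseline and shortly after adding 5-aminolevulinic acid, adding hemin or restricting iron, then follow growth and recovery under those conditions. I'd expect altered expression and blunted responses in the mutant, with any growth difference most likely to emerge when iron or porphyrin supply is disturbed. Complementing with hemKR would tie those differences to the deletion.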